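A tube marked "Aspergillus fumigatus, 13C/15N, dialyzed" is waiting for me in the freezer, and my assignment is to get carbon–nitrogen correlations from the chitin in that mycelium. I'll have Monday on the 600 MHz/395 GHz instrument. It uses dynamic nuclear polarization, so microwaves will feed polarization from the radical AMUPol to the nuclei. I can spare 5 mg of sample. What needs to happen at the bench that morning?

Dialyzed A. fumigatus mycelium that has been frozen gives about thirty times the signal under microwaves once it is ground in radical solution, and no extra signal if it is only mixed in. Stirring for longer won't rescue it, so I need a mortar.

I'll make up 10 mM AMUPol that morning in d8-glycerol/D2O/H2O, 60:30:10 by volume. My 5 mg gets 50 µL, followed by 10–15 minutes of thorough grinding. That duration isn't necessarily the optimum, but it works. Then 3 mg of the wet paste goes into a 3.2 mm sapphire rotor, to spin at 8 kHz near 105 K.

I'll read the gain from otherwise identical carbon cross-polarization spectra, dividing the intensity with microwaves by that without. The sugar region at 99–105 ppm keeps glycerol out of the number.

I care about chitin's native form, so I'll also compare ordinary spectra before and after grinding for shifts or broadening. I'm reserving Monday's first hour for preparation, and the correlations will be run on ground material.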